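Genome assemblers tend to assume that standard repeat-finding software counts all repetitive DNA. It looks for dispersed elements and short repeating units, however, so long tandem arrays can slip through while the total still seems reasonable.

Groundwater microbiologists place similar trust in published contaminant lists. These mostly cover bacteria, so archaea introduced during sample handling survive the screening and are mistaken for inhabitants of the site. Each search misses whatever falls outside its template.

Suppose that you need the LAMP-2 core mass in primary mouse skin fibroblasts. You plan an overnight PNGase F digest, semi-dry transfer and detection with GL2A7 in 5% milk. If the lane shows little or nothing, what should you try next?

Digestion may move your target outside the detector's template too. The antibody is the search, and bare LAMP-2 the unlisted form, so you could end up troubleshooting a perfectly good transfer. GL2A7 can lose its signal after PNGase F, probably because the epitope needs glycosylation. Other labs' experience varies, so test this directly.

1. Run the digest beside a mock, identically denatured and incubated without enzyme. If both are blank, examine handling and proteolysis.
2. Probe the digest for LAMP-1 with C54H11. A strong, shifted band and a normal LAMP-2 mock implicate recognition.
3. Try an antibody against LAMP-2's cytoplasmic tail, checking the isoform, and look near 40–50 kDa.
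4. Report a core mass only with an antibody validated on the deglycosylated protein.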